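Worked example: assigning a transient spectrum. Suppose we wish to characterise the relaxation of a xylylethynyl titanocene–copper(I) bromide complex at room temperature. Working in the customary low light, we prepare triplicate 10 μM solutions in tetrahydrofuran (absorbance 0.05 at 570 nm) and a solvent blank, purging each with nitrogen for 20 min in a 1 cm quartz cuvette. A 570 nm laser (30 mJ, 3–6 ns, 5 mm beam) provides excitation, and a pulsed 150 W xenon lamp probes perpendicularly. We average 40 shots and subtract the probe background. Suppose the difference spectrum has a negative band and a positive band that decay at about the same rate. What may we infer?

The bands most simply represent ground-state bleaching (negative) and absorption by one excited state (positive), and their shared decay gives that state's lifetime. Excitation removes ground-state absorbers, and each molecule that relaxes restores one, so the two signals fade together.

Could such strong pulses be decomposing the complex instead? A destroyed molecule would not refill the ground state, and a stable photoproduct would keep absorbing, so decomposition would leave lasting offsets and would not explain the matched decays. Gradual sample loss over 40 shots would shrink both bands without changing a first-order lifetime. We therefore fit both bands to a common exponential and report the mean lifetime and spread of the three solutions.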